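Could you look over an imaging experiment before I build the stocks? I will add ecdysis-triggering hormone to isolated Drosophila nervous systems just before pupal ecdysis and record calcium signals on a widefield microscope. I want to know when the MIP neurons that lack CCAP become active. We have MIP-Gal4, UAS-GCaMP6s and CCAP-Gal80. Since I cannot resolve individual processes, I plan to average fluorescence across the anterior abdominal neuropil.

I would change the Gal80 first. Despite its name, CCAP-Gal80 leaves MIP-Gal4 partly active in the CCAP neurons of abdominal neuromeres 1–4. These cells start ecdysis and lie in the region you are averaging, so any GCaMP they retain could produce an ecdysis-linked signal that you would credit to other neurons. Suppression requires enough Gal80 for the Gal4 in each cell, and a co-expressed gene's promoter may supply that better. Here, Burs-Gal80 and Pburs-Gal80 both do.

1. Map the cells you want dark. Those in neuromeres 1–4 express CCAP, MIP, allatostatin CC and both bursicon subunits. They matter most for your recording.

2. Combine MIP-Gal4 and UAS-GCaMP6s with Pburs-Gal80, which has the narrower pattern, or with Burs-Gal80.

3. Account for what this misses. The CCAP/MIP neurons in neuromeres 8–9 are mapped as lacking bursicon, so expect them to remain fluorescent. If their processes enter your region, try adding CCAP-Gal80 to the bursicon line. That combination is untested and needs its own validation.

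4. Cross each candidate to MIP-Gal4 with UAS-mCD8-GFP, and stain for GFP and CCAP at your recording stage. In every relevant segment, excluded cells should be CCAP-positive and GFP-negative, while your targets should retain GFP. A test against CCAP-Gal4 cannot substitute, because suppression depends on the driver.

5. Record with each Gal80 and without Gal80, keeping the hormone dose and camera settings fixed. Include parental preparations to establish background fluorescence.

6. Interpret the traces beside the stains. A signal seen with only one Gal80 line could reflect either leakage or a difference in which cells the lines cover.

Do the staining before committing microscope time. The ranking of these lines comes from qualitative reporter staining in wandering larvae, and you need to know that it holds for your stage and insertions.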